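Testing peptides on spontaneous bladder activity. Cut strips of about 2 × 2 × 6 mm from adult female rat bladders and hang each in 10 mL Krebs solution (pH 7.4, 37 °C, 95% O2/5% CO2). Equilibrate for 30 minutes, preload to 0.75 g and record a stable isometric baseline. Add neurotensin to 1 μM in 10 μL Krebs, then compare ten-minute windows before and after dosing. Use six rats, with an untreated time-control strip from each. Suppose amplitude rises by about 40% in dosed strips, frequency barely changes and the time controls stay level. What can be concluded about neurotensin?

The time controls receive no addition, so strictly they control for drift but not for the act of dosing. That would matter if the vehicle were active or the addition disturbed the bath. Here the vehicle is Krebs solution itself, and 10 μL in 10 mL changes the volume by 0.1%. Even an ice-cold aliquot would cool the bath by only about 0.04 °C, and the mixing is trivial beside continuous gassing. Neither could plausibly raise contraction amplitude by 40% across a ten-minute window, so the untreated strips are adequate controls.

They also answer the more relevant question of whether spontaneous activity was growing anyway, as it can while bladder strips settle after mounting and stretching. The baseline was stable, and strips from the same animals stayed level over the same period. Comparing each strip with its own baseline also largely removes differences in size and starting force.

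The conclusion is that 1 μM neurotensin increases the amplitude of spontaneous contractions in isolated adult female rat bladder strips by about 40%, with little effect on their frequency. This pattern fits stronger or better coordinated contraction during each event, with little change in the rhythm that initiates it, although force recordings alone do not identify the responding cells or receptor.

For the report, calculate the percentage change in each dosed strip and compare it with the change in that rat's time control, using a paired analysis with n = 6 animals. Give the mean difference and confidence interval for both amplitude and frequency, alongside representative traces. A concentration-response curve would then establish potency, and a neurotensin receptor antagonist would test which receptor mediates the increase.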